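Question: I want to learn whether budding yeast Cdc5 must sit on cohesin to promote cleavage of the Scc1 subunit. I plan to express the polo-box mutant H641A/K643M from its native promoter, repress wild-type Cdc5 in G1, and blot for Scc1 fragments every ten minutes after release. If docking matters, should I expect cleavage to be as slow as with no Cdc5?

Best answer: Your prediction requires a small edit to act like total removal. Such edits often just weaken a protein, and a process that needs little activity then carries on. Calcium researchers meet this with ORAI channel pore mutants: calcium entry looks abolished, yet cells keep spiking, probably on an influx too small to detect.

Your equivalent of that influx is kinase that still docks. Cleavage could be only mildly delayed, or normal, and you could not tell whether docking is unnecessary or simply still happening. I can't predict the timing, but the occupancy is known. H641A/K643M changes only the phosphate pincer and keeps about 50–70% of normal chromatin immunoprecipitation (ChIP) signal at cohesin sites, although that recruitment is almost wholly polo-box dependent.

Use W517F/V518A/L530A, which disrupts the peptide-binding cleft and nearly abolishes recruitment. Keep your repressible copy, since this allele can't support growth. Confirm matching protein levels and loss of ChIP signal at several arm sites before interpreting the cleavage blots.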